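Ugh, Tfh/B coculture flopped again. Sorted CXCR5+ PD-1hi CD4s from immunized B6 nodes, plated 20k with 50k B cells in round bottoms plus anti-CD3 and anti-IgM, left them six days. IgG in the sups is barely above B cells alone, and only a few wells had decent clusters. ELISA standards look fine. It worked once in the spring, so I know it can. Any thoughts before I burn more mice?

My first suspect is poor Tfh survival after the sort. Your cell numbers are reasonable, and sparse clusters suggest the cultures failed early. Use a 100 µm nozzle at low pressure, collect into serum-rich medium, recount live cells and plate promptly.

Next come the medium and stimuli. Use fresh 50 µM 2-mercaptoethanol and check whether the serum or antibody lots have changed since spring. Soluble anti-CD3 at 2 µg/ml and anti-IgM at 5 µg/ml are usual, with F(ab')2 anti-IgM avoiding inhibitory Fc receptor signaling. Use inner wells surrounded by PBS.

Your gate also includes suppressive Tfr cells, whose share varies with time after immunization. Harvest around day seven and exclude GITR-high cells, or use a Foxp3 reporter, since CD25 alone misses some.

Before a full repeat, test the medium on spare B cells with anti-CD40 plus IL-4. If they don't proliferate, fix the medium or B cell prep first. Then pilot with one or two mice, comparing your current gate with the Tfr-depleted one. Check viability at 24 hours and blasting at day three. Early T cell death implicates the sort, live but resting cells implicate anti-CD3, and rescue by depletion implicates Tfr.

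At day six, stain for GL7 and IgG1 alongside the ELISA. If switching is good but secretion is low, give spare wells two more days.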